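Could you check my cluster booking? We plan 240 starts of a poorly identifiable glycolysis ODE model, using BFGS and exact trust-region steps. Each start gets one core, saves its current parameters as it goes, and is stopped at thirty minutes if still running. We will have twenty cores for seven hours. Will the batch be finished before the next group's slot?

Fully optimizing each step against approximate curvature does raise a question about runtime, because the step can follow the approximation's faults. That is probably why exact solvers can deliver fewer good fits per gradient evaluation than solvers confined to the gradient–Newton plane. Experience varies among labs, so anyone budgeting for a number of good fits should compare the two from identical starts.

To upset your booking, however, poor steps would have to prolong a run beyond the time allowed for it, and yours all stop at thirty minutes. Twenty cores handle 240 starts in twelve rounds, which take at most six hours with either solver. That leaves an hour for overhead, so keep the booking and run the batch as planned.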